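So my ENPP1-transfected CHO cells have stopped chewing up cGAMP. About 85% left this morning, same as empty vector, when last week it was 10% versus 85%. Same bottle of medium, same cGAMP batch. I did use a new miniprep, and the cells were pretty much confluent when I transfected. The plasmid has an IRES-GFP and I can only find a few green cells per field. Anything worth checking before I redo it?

This looks like a failed transfection. With only a few green cells, you would expect about as much cGAMP left as with empty vector. IRES-driven GFP can be dim, so compare with last week's images if you have them.

Confluence is the likeliest cause, since crowded, slowly dividing cells transfect poorly. Split a healthy culture the day before so that it is 60 to 80% confluent at transfection, and keep last week's DNA amount and reagent ratio.

The miniprep is the thing to check first, though. Run it uncut and with a diagnostic digest, beside the old prep if possible. You want mostly supercoiled DNA, the expected fragments and a band intensity that fits the stated concentration, since RNA carryover inflates NanoDrop readings. Endotoxin won't show on a gel, so use a transfection-grade prep if in doubt.

For the repeat, transfect old and new preps side by side, using any proven GFP plasmid if the old one is gone. If both work, density was probably the problem. If only the new one fails, remake it, and if both fail, try fresh reagent and a younger vial of cells. Check GFP at 24 to 48 hours before spending any cGAMP. Sequencing the insert or blotting for ENPP1 is only worthwhile if the green cells return and the activity doesn't.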